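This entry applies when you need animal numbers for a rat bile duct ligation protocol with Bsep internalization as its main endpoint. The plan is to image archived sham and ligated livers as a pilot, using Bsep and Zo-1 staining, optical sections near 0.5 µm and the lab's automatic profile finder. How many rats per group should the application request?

Each profile crosses a narrow lumen in a thin slice, and scores that rely on its center separate these groups less sharply than scores read at the junctions. Weaker separation costs animals, so fix the score before calculating power.

1. Collect perpendicular profiles from straight, unbranched canaliculi, so that crossings are comparable. Use a length of 8 µm, a width of 0.3 µm and 0.1 µm pixels.
2. Screen on Zo-1 only, to clean up the average traces without selecting on the outcome. Accept flat-tailed profiles whose peaks lie 0.8–2.5 µm apart and agree in height within 15%, with a valley below 20% of the lower peak.
3. Give peak symmetry and valley depth equal weight in a ranking, and carry forward the top 20–30 per image. This improves separation, and omitting it can create an apparent difference between two shams.
4. Add the Bsep signal from both sides for M (0.5 µm on each Zo-1 peak), N (0.5 µm of cytoplasm beside the membrane) and F (1 µm of deeper cytoplasm). Exclude the center. The junctions may do better because a dark center can mean either open lumen or depleted microvilli, or because junction ratios also pick up changes in canalicular shape.
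5. Compute M/(N + F), which internalization reduces. Center/cytoplasm is less sensitive, inside/total is much less discriminating, and center/junction misses the effect. Reserve whole-profile variance for hand-drawn lines, where it performs best.
6. Average to one value per rat, because the animal is the experimental unit. Estimate the between-rat standard deviation, s, and choose the smallest difference worth detecting, d.
7. For 80% power at a two-sided 5% level, start from about 16s²/d² rats per group. Refine this with a t-based calculation, since the shortcut runs low for small groups.

Request that number plus an allowance for surgical losses, and name M/(N + F) on ranked profiles as the primary endpoint.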